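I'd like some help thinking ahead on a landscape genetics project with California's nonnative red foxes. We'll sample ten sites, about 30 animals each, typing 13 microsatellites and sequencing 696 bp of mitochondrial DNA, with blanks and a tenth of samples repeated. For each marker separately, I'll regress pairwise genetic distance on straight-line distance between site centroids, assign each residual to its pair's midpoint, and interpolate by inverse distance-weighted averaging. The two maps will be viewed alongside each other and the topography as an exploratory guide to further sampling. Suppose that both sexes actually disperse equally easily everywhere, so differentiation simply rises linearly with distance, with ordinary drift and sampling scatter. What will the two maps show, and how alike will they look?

Under the stated assumption, each regression removes the true distance trend, leaving residuals with an expected value near zero everywhere. What remains to be mapped is drift and sampling scatter.

The first concern is that shared geometry might manufacture agreement. Both maps use the same 45 midpoints and weights, so both will tend to have bullseyes at isolated midpoints and smoother areas between them. However, inverse distance weighting only averages the values supplied. It determines where a feature can appear, but not whether it is high or low. Systematic agreement would require a shared residual pattern, such as curvature missed by both regressions or a real barrier, and the premise excludes these. Typing the same animals adds little correlation, because mitochondrial and nuclear loci drift largely independently.

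The second concern is that the scatter will not fully cancel. Each site enters nine pairs, so one site that happens to be unusually divergent raises nine midpoints together and can suggest a ridge. This is particularly likely for mitochondrial DNA, a single locus with roughly a quarter of the nuclear effective population size. The microsatellites average over 13 loci and should be steadier. With only ten sites, a moderate chance correlation between maps, of either sign, would be unsurprising.

Both maps should therefore show irregular highs and lows around zero, with larger swings for mitochondrial DNA on a comparable scale. They will share a similar texture, but their peaks and troughs should not consistently coincide with each other or with the topography. Separately stretched color scales can make either look dramatic, so show the residual values and midpoints. The method will not itself force matching barriers, and it is reasonable as an exploratory guide, with any overlap treated as a place to sample further.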